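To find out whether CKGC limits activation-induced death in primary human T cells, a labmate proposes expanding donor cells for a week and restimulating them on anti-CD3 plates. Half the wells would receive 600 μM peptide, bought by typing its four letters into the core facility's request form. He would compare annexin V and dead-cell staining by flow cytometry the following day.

The request needs changing, because it will probably yield free-ended CKGC, which reportedly does cells serious harm. Protection from Fas-triggered apoptosis is known in a T-cell line for N-acetylated, C-amidated peptide pretreated with dithiothreitol (DTT). His experiment will test whether that extends to donor cells.

Any uncapped stock should first go on cells without restimulation, and be used only if viability stays at roughly 90% or more of vehicle matched for pH and DTT. He should order both caps, verify them on the certificate, and pretreat with DTT in water for 30 minutes at 37°C.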